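It is easy to assume that a developing cortical neuron left unlabelled by a tracer in the lower brain must project within the forebrain. But small injections miss the earliest-born neurons, and assigning them by elimination can reverse the apparent birth order of the two classes.

Similarly, soon after a mouse heart attack, a fluorescent reporter of fibroblast activation misses most activated cells, probably because it trails the protein it represents. The "negative" fraction is then a mixture. Both errors come from crediting a tool with reaching every eligible cell.

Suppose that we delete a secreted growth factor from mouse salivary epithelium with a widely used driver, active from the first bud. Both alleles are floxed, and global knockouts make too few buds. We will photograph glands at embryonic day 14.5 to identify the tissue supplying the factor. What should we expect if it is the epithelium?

This plan also takes full coverage on trust, and whatever a tool misses ends up in the wrong category. Cre corresponds to the tracer or reporter, and undeleted cells to those overlooked. Here, though, they can also feed their neighbours. If 80% of alleles are deleted, 20–40% of cells retain a working copy. Budding might therefore look normal, with the mesenchyme wrongly getting all the credit.

For salivary gland, this is a suspicion. In lung, early Shh-Cre can miss a Wnt5a branching defect that later Sox9-Cre reveals, probably through incomplete deletion, although laboratories report mixed results. Check by probing the floxed exon, cell by cell, while buds form, and repeat with an independent epithelial driver. Until near-complete loss is shown, describe normal budding as a finding about that genotype, leaving the epithelial requirement open.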